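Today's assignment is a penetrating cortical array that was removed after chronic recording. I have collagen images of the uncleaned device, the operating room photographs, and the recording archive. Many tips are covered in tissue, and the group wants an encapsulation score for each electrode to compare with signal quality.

Match the tissue's vessels to the pre-insertion photograph before scoring anything. I need this because normal pia contains collagen and can come out over the tips, imitating scar. I will trace the vessels from the tip side, mirror them, and align them using the array's surgical position. Matching paths indicate pia, which I will exclude from fibrosis scores, though scar may coexist. Large spikes there, including late on, favour displacement at removal over failed penetration. Weak signals leave that open. The test is barely validated, so I will check that offset overlays fit worse.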